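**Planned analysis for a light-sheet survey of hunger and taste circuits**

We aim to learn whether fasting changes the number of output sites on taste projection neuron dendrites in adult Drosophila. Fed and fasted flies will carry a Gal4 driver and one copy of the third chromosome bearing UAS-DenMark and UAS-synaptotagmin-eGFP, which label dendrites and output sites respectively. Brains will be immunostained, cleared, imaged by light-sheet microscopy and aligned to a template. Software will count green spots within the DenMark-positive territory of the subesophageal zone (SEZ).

**Rationale.** Raw counts cannot be treated as dendritic outputs. In adult flies, this stock yields green SEZ staining with different taste projection neuron drivers, regardless of whether their dendrites or terminals occupy the region. Stray reporter expression is the leading explanation, though other labeled cells, marker overflow and true release sites remain possible. Neither a different microscope nor automated counting identifies which cell made the GFP.

**1. Establish background first.** We will cross the reporter stock to flies without Gal4. Several progeny brains per feeding condition, each with one reporter copy, will be stained, cleared and imaged beside the experimental brains, using identical acquisition and detection settings. Omitting the primary antibody will not serve, because that does not test for unwanted GFP expression.

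**2. Compare matching locations.** Any SEZ pattern present in the controls will be marked as background. Only signal clearly above the control range at the same template position will advance. We will not mask out the entire SEZ, since real terminals can lie there. If background obscures the arbor, we will try another reporter. Blank controls would exclude expression without Gal4 as the explanation, but the next two steps would still apply.

**3. Assign spots to the neuron.** We will first try a membrane label in a third color, preferably in single-cell clones. Candidate spots must follow its branches in single optical sections, using confocal imaging if the light sheet cannot resolve them.

**4. Seek independent support.** Tagged Bruchpilot-short, a release-site marker, must label the same branches. It will have its own control lacking Gal4.

**Reporting rule.** Only signal that passes steps 3 and 4 will enter the fed-versus-fasted comparison as evidence of local output. Until then, we will describe the main input and output regions, note the green staining near the SEZ dendrites, and make no claim that hunger alters dendritic output.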